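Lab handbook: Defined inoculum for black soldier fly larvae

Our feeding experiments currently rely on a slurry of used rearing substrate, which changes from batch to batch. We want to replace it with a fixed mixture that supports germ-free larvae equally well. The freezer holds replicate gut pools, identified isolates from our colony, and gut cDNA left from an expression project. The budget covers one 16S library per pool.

1. Extract total DNA by bead beating and spend the libraries on that. The leftover cDNA tracks ribosomes, so it can inflate the dominant taxon or rank another first. Mixed in such ratios, otherwise helpful strains can leave fewer survivors than sterile rearing.
2. Match the main genera to isolates, and divide each mean abundance by their combined abundance. Omitting taxa raises the leader's share, so add members if it far exceeds its surveyed range.
3. Base the total dose on substrate plate counts, to mimic natural exposure.
4. Grow strains separately, equalize viable densities in nutrient-free buffer, and combine by share. Volume fractions then equal cell fractions.
5. Compare survival and weight per dish with natural-community and germ-free controls, since hatching can conceal harm. Always run this check, because DNA has its own biases and laboratories report mixed outcomes.
6. Culture survivors' guts, because larvae may retain a poor ratio. If they perform badly, reduce the dominant member before changing strains.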